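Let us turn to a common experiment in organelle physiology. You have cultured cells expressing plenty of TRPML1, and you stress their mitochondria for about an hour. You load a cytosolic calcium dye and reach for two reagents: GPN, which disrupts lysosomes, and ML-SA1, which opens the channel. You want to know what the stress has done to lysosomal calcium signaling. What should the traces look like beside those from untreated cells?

Make a separate prediction for each reagent: expect less signal from GPN and more from ML-SA1. Many of you will want both to fall, since an emptier lysosome has less to give. But only GPN roughly reports content. The agonist peak reflects a race between release and clearance, and release scales with channel number times open probability times driving force.

Stressed mitochondria make reactive oxygen species, which hold TRPML1's open probability up. Calcium seeps out during pretreatment, yet the channel also answers its agonist more strongly. Suppose opening doubles while driving force falls to three quarters. Release is then one and a half times as fast. Overexpressing the channel does not automatically cancel that advantage.

At the microscope, give each reagent its own sister coverslip in calcium-free solution with 1 mM EGTA. Subtract baselines and divide treated peaks by vehicle peaks. GPN down with agonist up suggests a tonically active channel, which you confirm by patching endolysosomes. Remember that the leak is inferred, and that saturating agonist or nearly empty stores can erase the enhancement.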